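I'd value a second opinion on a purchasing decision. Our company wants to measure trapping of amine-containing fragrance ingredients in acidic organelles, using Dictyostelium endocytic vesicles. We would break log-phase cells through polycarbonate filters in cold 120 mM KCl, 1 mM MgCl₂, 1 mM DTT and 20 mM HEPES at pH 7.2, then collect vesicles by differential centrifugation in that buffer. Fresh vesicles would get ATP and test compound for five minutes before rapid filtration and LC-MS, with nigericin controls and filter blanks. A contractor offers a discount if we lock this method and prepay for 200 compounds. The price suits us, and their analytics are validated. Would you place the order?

The analytics are validated, so what I need to know is whether the vesicles will hold a pH gradient and whose gradient it is. Filter blanks cover sticking to the filter, and nigericin in this much potassium should collapse the gradient, separating trapping from simple membrane partitioning. Chloride supports proton pumping, DTT protects the pump, and five minutes is plausible for small permeant amines.

Nigericin cannot tell you which compartment accumulated the compound, though. In Dictyostelium, much of the vacuolar proton pump sits on the contractile vacuole network. That system is not strongly acidic in the living cell, but its fragments can reseal and acidify when given ATP. Differential centrifugation is unlikely to separate them cleanly from endosomes, so you could get convincing, nigericin-sensitive uptake largely from the wrong membranes.

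The endocytic vesicles could also be present yet contribute little. They are being broken out, pelleted and resuspended in salt with no sucrose or similar protectant. The buffer is not hypotonic, but KCl supports an organelle only as long as its membrane excludes those ions, and cold salt can also loosen the pump's peripheral subunits. I can't say that this will happen here, but leaky or poorly pumping vesicles would make real trappers look negative, and validated LC-MS would not notice.

I would not prepay yet. The mixed origin of the signal seems likely to me, and the buffer damage is a less certain risk, but either would affect all 200 results. Ask for a small pilot using cells fed fluorescein dextran, so that ATP-dependent, nigericin-reversible quenching reports specifically on endocytic vesicles. Have it compare your buffer with a sucrose-based isolation, measuring uptake of a known weak base alongside. Lock the method once endocytic acidification is demonstrated and uptake tracks it.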